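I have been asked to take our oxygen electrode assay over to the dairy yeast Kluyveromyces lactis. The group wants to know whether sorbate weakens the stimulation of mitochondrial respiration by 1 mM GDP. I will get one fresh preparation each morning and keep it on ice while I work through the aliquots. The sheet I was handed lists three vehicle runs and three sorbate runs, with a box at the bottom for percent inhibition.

Before I fill in that box, I need to know whether the aliquots are interchangeable. In baker's yeast, GDP can more than double respiration on the first run, then add only about a quarter for hours afterward. That makes the first increment about five times the rest. Controls worth 5, 1 and 1 against treatments worth 1, 1 and 1 would suggest nearly 60% inhibition by something inert. Shuffling the order only changes which group gets the 5.

The evidence is limited to one laboratory and one baker's yeast strain, so I must check my organism before borrowing those numbers.

1. I will use 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, with no phosphorylation inhibitors. ATP goes in before succinate to steady the baseline.
2. I will open with an untreated GDP trace, and I am deciding now to report it separately, whatever its size. I will log time since isolation for every run.
3. After 15–30 minutes, I will repeat vehicle traces, subtracting each baseline from its rate after GDP, until two consecutive increments agree within my usual repeatability. Waiting alone may not work, since the drop could depend on time or run order.
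4. Only then will I interleave sorbate and vehicle in balanced order. The increment may be small, so the plateau's scatter will set my replication.
5. I will run another vehicle trace to confirm that the level held. If it did, percent inhibition is 100 × (1 − mean sorbate increment/mean vehicle increment), using the interleaved runs.
6. If stimulation looks weak, I will add 1 mM ADP after GDP. Baker's yeast on the plateau should reach about twice baseline, which gives me a rough guide.
7. Last, I will check that oligomycin abolishes GDP stimulation. Used earlier, it could linger in the chamber and imitate the drop.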